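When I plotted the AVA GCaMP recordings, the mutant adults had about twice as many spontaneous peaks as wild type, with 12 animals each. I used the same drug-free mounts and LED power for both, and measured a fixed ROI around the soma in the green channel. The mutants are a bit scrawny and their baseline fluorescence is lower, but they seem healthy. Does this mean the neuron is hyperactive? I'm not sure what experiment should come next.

Not yet, because both movement and noise could produce that difference. Thinner worms are often held less firmly, so the soma can slip in and out of a fixed ROI and create false peaks. A dimmer baseline also makes ΔF/F noisier, so more blips cross your threshold.

Start with the movies you have, blinded to genotype. Watch whether peaks coincide with the soma leaving the ROI or changing focus, then re-extract with a tracked ROI and local background subtraction. Real AVA events usually last seconds to tens of seconds, so distrust brief spikes. Also add noise to the wild-type traces to match the mutants and see whether their count doubles.

Next, I'd record GCaMP simultaneously with a calcium-insensitive red protein in AVA and analyze the ratio, using stage-matched animals and a mount that holds both strains equally well. If you use Pluronic, adults generally need flattening against the glass to stay still, so try spacer beads about half each strain's body width. That ratio may not suit every setup, so check that soma movement is similar in both. GFP in AVA in both backgrounds is a good alternative control. Use the animal as your replicate, across at least three days.

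AVA activity accompanies real reversal attempts, so movement alone doesn't make a peak false, and looser restraint could change real activity. Counting reversals on plates is a cheap independent check. If the difference survives, test rescue with the wild-type gene, then AVA-specific rescue to ask whether the effect arises in AVA or upstream.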